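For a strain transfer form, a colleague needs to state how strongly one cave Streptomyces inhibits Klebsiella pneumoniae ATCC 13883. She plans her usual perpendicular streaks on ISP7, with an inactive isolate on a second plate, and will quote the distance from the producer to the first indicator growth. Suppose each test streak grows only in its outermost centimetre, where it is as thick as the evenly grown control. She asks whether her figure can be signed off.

It can. The distance to first growth is misleading when the indicator grows near the producer and is inhibited beyond that point, as this strain is with some cave Streptomyces on ISP7. In her case, the only growth is at the outer end, and it has the control's density. Everything between there and the producer is one continuous clear zone. Her measurement spans exactly that zone, so the ordinary reading is correct.

Her routine can go ahead as it stands:

1. She inoculates the Streptomyces as a single central line on a square ISP7 plate and sets up the inactive isolate in the same way. Both plates spend 7 days at 28°C.

2. She grows the Klebsiella overnight on LB agar at 37°C, then suspends several similar colonies in LB broth to an OD625 of 0.08–0.13. This is equivalent to 0.5 McFarland and gives the receiving laboratory a defined inoculum.

3. She swabs the suspension at right angles to the central line on both plates, leaving 2 cm between streaks, and incubates them overnight at 37°C.

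4. She lays a ruler along each test streak and reads the distance in millimetres from the producer's edge to the point where the Klebsiella begins. Starting at the edge keeps the width of the Streptomyces line out of the figure.

5. She averages the readings and writes the result with the indicator strain, medium and incubation conditions, since a zone width belongs to the conditions under which it is measured.

The even growth on her control plate shows that the medium and suspension support the indicator, so the clearing can be credited to the isolate. Sign off the form with the isolate listed as active and her mean gap as the width of its inhibition zone.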